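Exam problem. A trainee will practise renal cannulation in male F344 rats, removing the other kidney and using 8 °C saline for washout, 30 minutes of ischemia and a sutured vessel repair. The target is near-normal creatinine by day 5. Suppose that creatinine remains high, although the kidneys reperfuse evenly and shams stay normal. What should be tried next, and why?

Model answer. One step has escaped scrutiny because it is meant to protect, although it also exchanges the organ's natural contents for something simpler. When such a step is itself harmful, refining everything around it achieves little.

Here the washout removes blood's buffering and supplies sodium when the cells can least expel it, which probably swells them. Persistent dysfunction could then be blamed on the trainee's hands, and animals wasted on further practice.

The next thing to change is the fluid. Chilled saline can turn a mild, quickly resolving 30-minute insult into one that is more severe than warm clamping and persists through day 5. Extra ice is unlikely to help, as 4 and 15 °C saline are comparably harmful. Histidine-tryptophan-ketoglutarate preservation solution is less injurious and performs best at 4 °C.

Since this effect isn't found consistently across laboratories, have the trainee compare both fluids at 4 °C under identical surgery. Add clamp-only rats, which should be recovering by day 3, and rats with incision and repair but no flush, before judging the technique.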